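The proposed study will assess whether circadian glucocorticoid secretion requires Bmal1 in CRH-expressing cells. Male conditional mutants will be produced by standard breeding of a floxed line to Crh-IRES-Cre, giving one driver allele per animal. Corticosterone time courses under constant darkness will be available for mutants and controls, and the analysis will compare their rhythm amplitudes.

Deletion will be verified first. One Cre copy leaves BMAL1 in paraventricular CRH neurons, whereas two remove it and blunt corticosterone rhythms in darkness.

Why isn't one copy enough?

The reason is unknown, and it may still delete in some cells. Results also differ between labs, so we will co-stain CRH and BMAL1 in our own zero-, one- and two-copy floxed males at one circadian time. We will retain heterozygotes if they delete well. If only homozygotes do, we will use them, with homozygous Cre-only controls for knock-in effects. Abnormal controls, or failure of both doses, will require another strategy.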